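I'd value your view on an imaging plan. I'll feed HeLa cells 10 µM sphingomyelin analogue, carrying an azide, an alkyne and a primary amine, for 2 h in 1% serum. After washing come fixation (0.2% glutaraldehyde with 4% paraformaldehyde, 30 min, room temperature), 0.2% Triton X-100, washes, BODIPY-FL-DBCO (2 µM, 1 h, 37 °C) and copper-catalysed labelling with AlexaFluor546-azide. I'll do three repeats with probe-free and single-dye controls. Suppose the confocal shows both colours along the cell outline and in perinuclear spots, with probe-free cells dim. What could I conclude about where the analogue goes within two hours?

Let's follow the molecule through the protocol. Our first worry is Triton, since ordinary sphingomyelin is not fixed by aldehydes and detergent can remove or move it. This analogue, though, has a primary amine, which glutaraldehyde can tie to neighbouring proteins before the detergent arrives. To invent the pattern, unfixed lipid would have to survive the washes and outshine the anchored pool at two distinct sites, which is unlikely. Some loss is plausible, so we should treat relative brightness as only a rough guide to amounts.

Next we ask whether the dyes could draw the picture themselves. BODIPY-DBCO is hydrophobic and can react with thiols, and glutaraldehyde adds autofluorescence. But all of that also happens in the probe-free cells, which are dim. The single-dye controls cover bleed-through, and we have two different click reactions reporting the same places.

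Then we consider metabolism, because we see the handles whatever molecule now carries them. Sphingomyelinase could split the headgroup from the ceramide. If the handles sit on opposite sides of that bond, the fragment without the amine should wash away, so extensive cleavage would leave mainly one colour. Seeing both then argues for a substantial intact pool, though confocal overlap cannot exclude cleaved molecules alongside it. If both handles sit on the ceramide portion, overlap says nothing about cleavage.

We can reasonably conclude that within two hours the analogue is incorporated at the plasma membrane and that some is internalised to perinuclear compartments. Endosomes, lysosomes and the Golgi region are the likely candidates, and naming them would take markers such as transferrin receptor, LAMP1 and GM130. The plan supports that localisation as it stands, and we would need lipid analysis or calibrated FRET only to say what fraction remains intact.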